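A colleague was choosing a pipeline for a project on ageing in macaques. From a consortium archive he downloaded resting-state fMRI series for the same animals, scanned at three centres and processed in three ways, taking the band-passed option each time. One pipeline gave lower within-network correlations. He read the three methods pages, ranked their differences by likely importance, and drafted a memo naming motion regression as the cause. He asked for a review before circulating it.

An archive's label is only a claim about what was done to a file. In the human ABIDE release, for instance, NIAK's "filtered" series duplicate its unfiltered ones, although the other pipelines did apply the band-pass. The memo assumes that nothing similar happened here. If it did, he has confounded pipeline with filtering, and no methods page would reveal it. I recommend these revisions, of which the first three matter most.

1. Download both options from every pipeline, keeping animals and atlas constant. Subtract one from the other and record each animal's maximum absolute difference. A zero shows that the option had no effect.

2. Plot spectra with each centre's repetition time to see whether any duplicates are both filtered or both unfiltered. Look for strong attenuation above the stated upper cutoff. Missing slow fluctuations could simply reflect detrending.

3. Put all the unfiltered series through one filter. Transform correlations with z = arctanh(r), and tabulate within-animal gaps by network for the original and matched data. The difference estimates the mismatch's share.

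4. For a fuller analysis, fit each edge with pipeline, filter, atlas and their interactions, plus random intercepts for centre and animal within centre. Repeat without any suspect pipeline, whose duplicates would weaken the filter effect and produce a false interaction.

5. On one atlas, calculate mean within-network minus mean between-network correlation. If almost no contrast appears, inspect region ordering and alignment.

Limited human evidence suggests that a missing filter moves z by only hundredths, so it is unlikely to explain a large deficit. Step 3 will give the size in these macaques.

The revised memo should begin with any confirmed mismatch and its contribution. Motion regression belongs with scrubbing, slice timing, smoothing and registration as a candidate to vary separately. If the spectra already agree, he can start those tests immediately.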